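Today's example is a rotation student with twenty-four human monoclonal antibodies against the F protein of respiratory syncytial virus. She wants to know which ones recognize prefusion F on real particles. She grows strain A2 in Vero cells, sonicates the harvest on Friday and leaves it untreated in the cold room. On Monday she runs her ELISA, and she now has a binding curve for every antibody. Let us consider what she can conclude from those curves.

Each curve arises from whatever shape F had on Monday. Prefusion F is like a loaded spring that can release spontaneously and cannot reset. Sonication can leave little of it, and a weekend at 4 °C takes nearly all the remainder. Her best prefusion-specific antibodies could therefore look blank, even though she never added a chemical.

How would you find out? Build a sandwich ELISA with two detectors, AM22 for prefusion F and motavizumab for both forms, and a capture antibody that obstructs neither. Titrate the virus next to stabilized prefusion protein. For each detector, pick an absorbance on the linear part of the curve. Multiply the concentration of standard that gives it by the dilution factor of virus that gives it. Then divide the AM22 answer by the motavizumab answer.

Now for the part I most want you to remember. She needs a new harvest, because fixing Friday's tube would only preserve refolded protein. She should time it by that ratio, beginning near 60 hours after infection, scrape and clarify in the cold without sonicating, measure immediately and run her panel the same day.

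What if she needs it next month? Then she fixes it fresh, testing several formaldehyde concentrations and an untreated control at room temperature for 12–24 hours. Expect protection from about 0.016% to 0.18%, with 0.05% a good starting point. At 0.01% or below, F still decays, and from about 0.27% both detectors lose nearly all binding. She picks the middle of the range where both ratio and total F stay high, and writes down whether she means formaldehyde or formalin. She dialyzes into 550 mM sodium chloride, as low salt may provoke refolding, stores at −80 °C and confirms inactivation independently.

Finally, she follows fresh, aged and fixed aliquots for that month. If AM22 alone fades but still detects the standard, the conformation has gone. If both fade, suspect overfixation, antigen loss or capture failure. Those checks matter because these limits come from one laboratory, and binding tells you nothing certain about infectivity or vaccine safety.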